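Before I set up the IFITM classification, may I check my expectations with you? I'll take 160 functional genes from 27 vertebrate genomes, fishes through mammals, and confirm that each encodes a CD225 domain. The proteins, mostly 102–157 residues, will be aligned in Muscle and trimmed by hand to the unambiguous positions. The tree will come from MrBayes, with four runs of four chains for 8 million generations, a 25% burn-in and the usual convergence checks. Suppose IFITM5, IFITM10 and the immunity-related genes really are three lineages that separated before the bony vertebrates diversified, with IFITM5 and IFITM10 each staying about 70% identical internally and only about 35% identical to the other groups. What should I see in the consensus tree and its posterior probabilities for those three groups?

Your alignment length is the first thing to weigh. Standard protein substitution models were largely built from globular proteins, and they assume broadly similar composition and substitution behaviour across lineages. IFITMs are short and partly membrane-embedded, and trimming may leave roughly 60 to 90 columns. Could the model then create the major groups? That would require the true signal to be weak relative to convergent changes. At 70% identity within groups and 35% between them, an 80-column alignment has about 24 differences within IFITM5 or IFITM10, against 52 between groups. Trimming will narrow that gap, but many group-specific residues should remain. An imperfect model could alter branch lengths and inflate support for marginal nodes, but it is very unlikely to manufacture or erase a separation that large.

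The immunity-related genes deserve a little more caution, because you haven't specified their internal identity. They duplicate often and can evolve quickly, so a divergent fish sequence could drift towards one of the long stems. Their support depends on changes shared along their own ancestral branch. If that branch is short, you could get weaker support or an unresolved base, although the two conserved groups would remain distinct.

You should expect IFITM5 and IFITM10 each to form a compact clade on a long stem, with posterior probabilities of roughly 0.95 to 1.0. The immunity-related genes will most likely form the third group, also well supported, though less assuredly and with longer, more uneven branches. Each group should span fishes and tetrapods wherever the genes were retained and sampled. Within groups, expect many weak nodes and polytomies, plus species-specific clusters among the immunity-related genes. Those would not undermine your classification. The tree will be unrooted, so it can support the three-way division but cannot tell you which lineage split first without an outgroup or another rooting assumption.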